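Phase-locking scores are meant to tell whether a neuron follows a rhythmic stimulus. I read today that under cerebellar stimulation, thalamic cells often fire at two opposite points in each cycle. Averaging cancels the peaks, so a tightly driven cell scores as unresponsive.

I also read about people feeling that both their own hand and a rubber one belong to them. Swapping in a wrong-sided fake reduces that feeling, while the sense of touch on both persists, so a combined rating sags only slightly. Both summaries merge things that behave differently.

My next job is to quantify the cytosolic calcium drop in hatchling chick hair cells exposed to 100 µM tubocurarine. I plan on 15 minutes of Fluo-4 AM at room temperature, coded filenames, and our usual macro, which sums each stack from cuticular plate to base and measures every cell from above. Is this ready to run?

That sum merges depths before I have seen whether they agree, so a strong local change could emerge as a weak general one. The upper soma holds puncta, apparently dye trapped in organelles, that stay bright without transduction despite gentle loading. They resemble the persistent touch rating, and would make me underrate the block. Unlike the second firing peak, they dilute without opposing, so I can simply leave them out.

The macro has to measure the lower half of each soma. I'll reslice along the long axis, check intensity profiles in both groups, and box from halfway down to just inside the basal pole, clear of puncta. Breaking tip links roughly halves that signal, and in 0.5 mM calcium I expect tubocurarine to leave about 0.4 of control.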